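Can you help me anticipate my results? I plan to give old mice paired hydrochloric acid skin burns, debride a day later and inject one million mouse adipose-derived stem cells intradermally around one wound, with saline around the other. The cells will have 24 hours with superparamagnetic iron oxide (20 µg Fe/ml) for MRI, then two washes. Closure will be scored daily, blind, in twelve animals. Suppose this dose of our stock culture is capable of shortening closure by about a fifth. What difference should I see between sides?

My first question is whether the cells I inject will still behave like the stock culture, since they will have spent a day taking up iron oxide. Heavy iron loading can cause oxidative stress and impair migration or differentiation. But 20 µg Fe/ml for 24 hours is a mild, conventional exposure, and mesenchymal cells generally tolerate it well, holding the particles in endosomes and buffering slowly released iron in ferritin. Their benefit in wounds comes largely from early secreted signals. To erase the effect, labelling would have to remove most of that activity, which I think unlikely at this dose.

Could the iron itself slow healing once cells die, or if two washes leave some behind? Only the treated side receives it, and iron overload can keep wound macrophages inflammatory. At a rough estimate of a few to ten picograms per cell, though, I am delivering a few to ten micrograms, comparable to the iron in a small bruise of up to about 20 µl of blood. It is also given once and released slowly. I would expect a lingering MRI signal, which would not prove cell survival, but little effect on closure.

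I also wonder whether the cells could help the saline wound in the same mouse and narrow the gap. That would matter if the distant effect approached the local one. Intradermal cells mostly stay near the injection site, and their secretions are greatly diluted in the circulation, so with well-separated wounds any spillover should be small.

I therefore expect the cell-treated side to close about a fifth sooner than the saline side, much as it would with unlabelled cells. For illustration, if saline wounds take 20 days, treated wounds should take roughly 16. Individual pairs will vary, but daily scoring in twelve paired animals is well suited to a difference of that size.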